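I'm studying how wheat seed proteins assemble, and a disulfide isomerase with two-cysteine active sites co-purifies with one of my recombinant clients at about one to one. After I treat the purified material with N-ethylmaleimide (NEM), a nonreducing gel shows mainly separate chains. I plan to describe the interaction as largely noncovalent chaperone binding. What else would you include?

Test that interpretation first. A buried resolving cysteine may evade NEM, however much you add, and cut the linkage during unfolding. Change that residue to alanine in each active site separately, then block and run the mutant and normal complexes together. At matched loading, linkage equals 1 − (nonreduced client monomer ÷ reduced client monomer). A large gain with unchanged adduct mobility implicates that cysteine, which needs checking because wheat may differ from known cases. Present your current value as a floor, alongside the stoichiometry and the mutant value, which could overshoot.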